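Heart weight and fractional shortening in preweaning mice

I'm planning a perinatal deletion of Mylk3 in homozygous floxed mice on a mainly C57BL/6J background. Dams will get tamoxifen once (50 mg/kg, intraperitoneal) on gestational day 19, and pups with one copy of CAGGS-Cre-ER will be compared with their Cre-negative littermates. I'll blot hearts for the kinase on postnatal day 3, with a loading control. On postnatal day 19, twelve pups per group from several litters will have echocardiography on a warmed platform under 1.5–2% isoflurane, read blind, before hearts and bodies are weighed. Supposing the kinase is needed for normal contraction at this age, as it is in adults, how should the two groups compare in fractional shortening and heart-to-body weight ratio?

A convincing day 3 blot could accompany a misleading phenotype if activated Cre itself harmed the pups, because Cre-negative littermates share the tamoxifen exposure but lack the recombinase. Widespread Cre activity can impair young animals' growth. However, one transgene copy and a single modest maternal dose, nearly three weeks before measurement, are unlikely to produce substantial, lasting systolic dysfunction. Treated Cre-positive pups without floxed alleles would test that attribution.

The blot also cannot show whether a higher weight ratio reflects a heavier heart or a lighter pup. A 10% fall in body weight alone raises the ratio by about 11%, which is plausible in pups with failing hearts. This affects whether the change can be called hypertrophy, so both weights should also be reported separately.

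Given the premise, losing the kinase should reduce phosphorylation of ventricular myosin regulatory light chain and weaken contraction, with over two weeks available for remodelling. Cre-positive pups should therefore show lower fractional shortening and, most likely, a modestly higher heart-to-body weight ratio than their Cre-negative littermates on day 19.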